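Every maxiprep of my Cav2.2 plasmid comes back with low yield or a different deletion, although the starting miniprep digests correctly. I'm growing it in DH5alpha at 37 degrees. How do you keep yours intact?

The best fix is to move to Stbl3 or NEB Stable cells and grow everything at 30°C. Cav2.2 cDNAs are notoriously unstable in E. coli, and different deletions each time suggest that faster-growing mutants are taking over during scale-up.

1. Retransform from the good miniprep, ideally after whole-plasmid sequencing, since digests miss small changes. Recover and plate at 30°C, allowing 24 to 48 hours.
2. Pick four to six small colonies. The large, early ones often carry deletions.
3. Grow 3 to 5 mL starters until just cloudy, then dilute about 1:500 into 250 to 500 mL LB in well-aerated flasks. Avoid saturated starters and serial passage, which give deletions more opportunity to take over. Running two or three clones in parallel is cheap insurance.
4. If the plasmid is ampicillin resistant, use 100 µg/mL carbenicillin, which holds selection better.
5. Harvest before saturation, around OD600 1 to 1.5. Miniprep a few mL from each flask and freeze the remaining pellets, then maxiprep only those that digest correctly.
6. Expect modest yields, and compensate with more culture and proportionally more lysis buffer rather than longer growth.
7. Sequence the entire final prep, and keep an aliquot as a master stock for fresh transformations.

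To see where things go wrong, run digests of the original DNA, starter and final culture side by side, using enzymes that give several distinct bands. Faint extra bands in the original mean it was already mixed and needs a new clone, whereas changes only in the final culture point to overgrowth.

If deletions persist, drop to room temperature or try a strain that lowers copy number, such as CopyCutter EPI400. Since your small cultures seem fine, pooling individually checked, transfection-grade minipreps will keep experiments moving. Recloning into a lower-copy backbone is the last resort.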